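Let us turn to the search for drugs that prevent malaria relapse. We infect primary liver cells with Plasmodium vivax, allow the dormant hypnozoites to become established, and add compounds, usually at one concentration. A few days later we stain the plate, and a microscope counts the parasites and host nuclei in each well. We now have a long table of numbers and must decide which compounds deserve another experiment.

A hypnozoite count measures clearance, because a damaged parasite still stains until it is removed. Removal seems to require a healthy liver cell. So picture the count as you raise the dose: it drops, reaches a trough, and often rises again once the host is poisoned. A compound active at 1 µM and toxic at 5 µM may look useless at 10 µM. If you simply choose the emptiest wells, you throw it away.

You should therefore keep two lists. The first holds nontoxic compounds above about 75% inhibition, scaled so that vehicle is zero and the positive control is 100. The second holds everything that cost roughly 20% or more of the host nuclei, even if the parasite count never moved. Dilute those tenfold and a hundredfold, and test again. Most will prove nonselective. Believe a compound only when a full dilution series shows reproducible inhibition with the nuclei intact.

This pattern comes from one platform, and its mechanism is unproven. Plot both counts against dose to see whether your rebound coincides with host damage.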